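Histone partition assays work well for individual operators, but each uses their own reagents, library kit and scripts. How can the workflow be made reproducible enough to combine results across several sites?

Agree on one protocol, one pipeline and a shared reference sample, then have every site reproduce the reference result before contributing data.

- Fix the labelling and chase times, fragment size, library kit, adapters and strand separation conditions, and share antibody lots.
- Distribute frozen, labelled wild-type and MCM2-2A cells as near-symmetric and asymmetric controls for each batch. Parental histones should favour the leading strand in MCM2-2A.
- Require matched nascent inputs and at least two biological replicates, with every condition represented at each site.
- Process raw reads in one versioned container, with identical genome, origins, bins and strand convention.
- Set pass criteria beforehand for unique fragments, unlabelled background and control amplitude and sign.

Combine within-site effect sizes, modelling site as a batch. For existing data, reprocess centrally and check strand orientation first, because different kits can reverse the sign. SCAR-seq with IDT xGen UDI-UMI adapters can read the nascent strand's complement, so multiply those scores by −1 if the control is mirrored.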